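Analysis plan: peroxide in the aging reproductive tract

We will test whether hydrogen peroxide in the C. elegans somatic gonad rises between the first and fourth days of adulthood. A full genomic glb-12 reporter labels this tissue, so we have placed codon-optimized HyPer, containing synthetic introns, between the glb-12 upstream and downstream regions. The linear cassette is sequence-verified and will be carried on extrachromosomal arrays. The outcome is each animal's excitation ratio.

Ratios will come from lines made by co-injecting the sensor (50 ng/µL), a marker and three purified genomic PCR fragments (2–6 ng/µL each), covering glb-12 intron 1, introns 2–3 and intron 4. These flanks need the native introns for somatic gonad expression, and synthetic ones cannot replace them. Because the benefit is unquantified, we will first image at least ten animals from several lines against the genomic reporter and fragment-free lines. Arrays are mosaic, so only animals with clear somatic gonad fluorescence will enter the age comparison.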